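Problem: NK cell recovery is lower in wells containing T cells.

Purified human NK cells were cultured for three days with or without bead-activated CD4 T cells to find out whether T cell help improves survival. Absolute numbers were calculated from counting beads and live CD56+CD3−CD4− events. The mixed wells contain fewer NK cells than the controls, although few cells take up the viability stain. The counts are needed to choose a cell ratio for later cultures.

Likely cause: The missing cells may be alive outside the gate. In these cultures, up to roughly two fifths of NK cells can acquire CD3, and by day three most may be CD4-dim. Excluding those markers makes a change in staining look like death.

Remedy: Repeat the culture with NK cells dyed beforehand. Verify their purity, stain with 5 µM CFSE for 10–15 minutes at room temperature, quench and wash well. Seed every condition from that batch and leave the FITC channel free. Separate conjugates at harvest with EDTA and pipetting. Calculate recovery from live CFSE-positive singlets, including those with CD3 or dim CD4. Use CD56 as confirmation only, because some T cells carry it.

Verification: Unlabelled T-only wells should leave this gate almost empty. Full T cell brightness with a wide pulse suggests conjugates. Check that division has not diluted the dye into the unlabelled population, and compare labelled with unlabelled NK cells for toxicity.

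Evidence for this effect comes from few donors. Measure what the old gate excludes at each ratio before choosing one.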